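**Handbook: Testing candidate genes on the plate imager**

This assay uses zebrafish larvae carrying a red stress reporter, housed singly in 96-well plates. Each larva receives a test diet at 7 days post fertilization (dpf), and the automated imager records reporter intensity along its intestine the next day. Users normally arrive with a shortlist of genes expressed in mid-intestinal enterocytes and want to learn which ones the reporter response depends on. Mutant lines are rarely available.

1. **At 6 dpf, plate larvae in fish water containing 20 µM standard morpholino.** A 200 µl well takes 4 nmol. Egg injections have largely faded by this age, whereas specialized mid-intestinal enterocytes actively drink in luminal fluid. Enough oligo escapes endosomal trapping for partial knockdown, so conjugates and gavage are unnecessary.
2. **Include siblings in matched control oligo on every plate.** They account for effects of exposure itself.
3. **Wait 24 hours, then feed with the oligo still present.** Persistence after washout is unproven. Stable proteins need about 48 hours of exposure.
4. **Restrict the imaging region to the uptake segment.** Averaging along the whole gut dilutes the effect. Map the segment with fluorescein-tagged oligo, and confirm it by peroxidase histochemistry after two hours in 10 mg/ml horseradish peroxidase. By flow cytometry, cytokeratin-positive cells should carry the tag, while macrophages and neutrophils should not.
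5. **Reserve wells for GFP-expressing larvae in anti-GFP morpholino.** Partial dimming after 48 hours demonstrates delivery. Use untagged oligo, since fluorescein would hide the change, and subtract area times mean background from integrated density.
6. **Measure each knockdown in the cells that took up oligo.** The method has been tried on few genes, so efficacy cannot be assumed. Measure protein for translation blockers. For splice blockers, sort fluorescein-positive cells from 50–100 pooled intestines and run quantitative RT-PCR against tagged-control cells.
7. **Retest hits with an independent oligo and a dose series spanning 20 µM.** This guards against off-target effects and sets the working dose.
8. **Check feeding with fluorescent microspheres in separate wells.** Altered intake or transit can mimic a hit.
9. **Record negatives as unresolved.** Remaining protein may sustain the response. Use genetics for complete or gut-wide loss, and do not extrapolate to other organs or ages.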